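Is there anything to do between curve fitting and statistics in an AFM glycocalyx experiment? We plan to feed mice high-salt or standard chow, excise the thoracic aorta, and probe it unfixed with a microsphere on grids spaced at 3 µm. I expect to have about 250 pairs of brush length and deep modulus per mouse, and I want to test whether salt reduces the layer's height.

Yes, make a scatter plot of those pairs with both axes logarithmic. Your grids can cross both intact and glycocalyx-depleted patches. Intact sites come out long, with deep moduli near 1 kPa. Depleted sites come out some five times stiffer and still return a short length, probably because the fit treats the cell's stiffening with depth as a brush. The more depleted sites you include, the lower your mean height, even when the intact layer is identical on both diets.

If the points form one long, soft group, average them as usual. If they form two, incubate a matched piece of aorta with hyaluronidase (5 U/ml, 2 h). The short, stiff group should gain curves while both groups keep similar centers. Otherwise, stain for glycocalyx before labeling them.

Once that check passes, classification is the first thing to try. You could fit a two-component Gaussian mixture to the logged pairs and give each curve its likelier label. Then run your statistics on two values per mouse: the proportion of covered sites and the length at those sites.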